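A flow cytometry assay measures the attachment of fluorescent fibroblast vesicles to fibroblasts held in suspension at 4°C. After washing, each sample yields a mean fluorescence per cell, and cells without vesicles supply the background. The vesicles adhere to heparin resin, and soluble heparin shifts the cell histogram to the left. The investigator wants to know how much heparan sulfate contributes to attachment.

Within the linear range, fluorescence is F = B + qN, where B is background, q is brightness per vesicle, and N is vesicles bound per cell.

Write N = H + aM. Here H is attachment through heparan sulfate (HS), M is potential attachment elsewhere, and a is the fraction of M that HS permits. Heparin binds many partners and could suppress either term, so inhibition cannot establish H.

Removing HS ideally makes H zero and a one. With q unchanged, the background-subtracted ratio of digested to mock is R = M/(H + aM). If H is negligible and a is one half, R is two. Fibroblast binding can indeed rise about 2- to 2.5-fold after either surface is stripped.

It follows that detector gain must be set on digested samples, with linearity spanning roughly 0.1 to 5 times control. Apply heparinases I and III to cells and vesicles separately, confirm removal, repurify the vesicles, check brightness, and match counts. Calculate exp(mean(ln R)) across independent pairs. Values above one support a barrier.

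This model is illustrative and published directions differ, so measure R for your own pairing.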